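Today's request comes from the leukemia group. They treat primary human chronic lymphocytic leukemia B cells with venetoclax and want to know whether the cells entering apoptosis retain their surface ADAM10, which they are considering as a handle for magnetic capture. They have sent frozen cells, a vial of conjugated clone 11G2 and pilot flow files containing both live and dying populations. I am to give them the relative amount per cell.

Most people would gate the two populations and compare 11G2 medians. But on apoptotic T cells this clone can go almost blank as ADAM10-dependent shedding climbs, probably because exposed phosphatidylserine brings its epitope too near the membrane. Dying B cells expose the same lipid. The mechanism is inferred, and I must check whether it applies here. Extra antibody or calibration beads won't help.

1. My priority is a measurement that bypasses this epitope. I'll sort intact annexin V-positive and annexin V-negative cells and confirm caspase status in aliquots. I'll treat equal numbers with membrane-impermeant biotin on ice, quench, lyse, pull down with streptavidin and blot for mature ADAM10 under denaturing conditions. A no-biotin sample will reveal nonspecific capture, and a cytosolic protein will reveal leaky cells.

2. I'll choose an antibody to another extracellular region and validate it against that blot and a knockout line, since it could be obstructed too.

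3. I'll stain cold, unfixed cells with fixable viability dye and each antibody in parallel, adding annexin V in calcium-containing buffer. One tube will lack annexin to test interference. Fixation, permeabilization and active caspase-3 staining come afterward.

4. Among dye-excluding cells, I'll compute R = (apoptotic signal − apoptotic background) / (live signal − live background) for each antibody. A far lower R for 11G2 points to masking, while comparable reductions point to real loss.

5. To examine cleavage, I'll keep 10 µM marimastat present from 40 minutes before venetoclax onward. Rescued staining would suggest that ADAM10 is shed.

6. I'll assess activity through CD43 release with and without GI254023X, remembering that this doesn't count molecules.

7. I'll image prelabeled ADAM10 for internalization, which staining after treatment cannot exclude.

Meanwhile, I'll tell the group that their pilot measures only how accessible the 11G2 epitope is. Whether the protein stays on the surface remains open.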